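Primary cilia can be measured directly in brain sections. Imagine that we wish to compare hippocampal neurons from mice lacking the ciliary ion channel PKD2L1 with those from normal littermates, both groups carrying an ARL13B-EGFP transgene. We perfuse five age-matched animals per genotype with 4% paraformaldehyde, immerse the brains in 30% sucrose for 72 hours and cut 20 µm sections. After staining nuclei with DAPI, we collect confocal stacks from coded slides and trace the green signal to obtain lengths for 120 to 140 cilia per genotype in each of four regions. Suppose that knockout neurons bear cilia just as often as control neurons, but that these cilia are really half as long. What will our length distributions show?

Both genotypes share the reporter and processing, so the question is which errors act unequally. ARL13B-EGFP can lengthen cilia, but the stipulated twofold difference already applies to animals carrying it. Fixation and sucrose shrinkage should scale both groups similarly and leave the ratio intact.

Sectioning does not cancel exactly, because longer cilia are cut more often. For illustrative lengths of 8 and 4 µm, randomly oriented in a 20 µm section, tracing every fragment would give means of roughly 6.7 and 3.6 µm. The ratio moves only from 0.50 to about 0.55. Excluding cilia that touch the section surfaces reduces this bias.

Optical resolution also penalizes short cilia more, especially those pointing along the imaging axis. However, cilia several micrometres long comfortably exceed the roughly 1 µm axial resolution. Serious distortion would require knockout cilia to shrink to barely recognizable dots, which halving typical hippocampal lengths would not do.

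The knockout distributions should therefore shift clearly towards shorter lengths in all four regions, with means and medians about half those of controls, perhaps slightly above half. Some overlap will remain, and cut cilia will add a short tail, particularly in controls.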